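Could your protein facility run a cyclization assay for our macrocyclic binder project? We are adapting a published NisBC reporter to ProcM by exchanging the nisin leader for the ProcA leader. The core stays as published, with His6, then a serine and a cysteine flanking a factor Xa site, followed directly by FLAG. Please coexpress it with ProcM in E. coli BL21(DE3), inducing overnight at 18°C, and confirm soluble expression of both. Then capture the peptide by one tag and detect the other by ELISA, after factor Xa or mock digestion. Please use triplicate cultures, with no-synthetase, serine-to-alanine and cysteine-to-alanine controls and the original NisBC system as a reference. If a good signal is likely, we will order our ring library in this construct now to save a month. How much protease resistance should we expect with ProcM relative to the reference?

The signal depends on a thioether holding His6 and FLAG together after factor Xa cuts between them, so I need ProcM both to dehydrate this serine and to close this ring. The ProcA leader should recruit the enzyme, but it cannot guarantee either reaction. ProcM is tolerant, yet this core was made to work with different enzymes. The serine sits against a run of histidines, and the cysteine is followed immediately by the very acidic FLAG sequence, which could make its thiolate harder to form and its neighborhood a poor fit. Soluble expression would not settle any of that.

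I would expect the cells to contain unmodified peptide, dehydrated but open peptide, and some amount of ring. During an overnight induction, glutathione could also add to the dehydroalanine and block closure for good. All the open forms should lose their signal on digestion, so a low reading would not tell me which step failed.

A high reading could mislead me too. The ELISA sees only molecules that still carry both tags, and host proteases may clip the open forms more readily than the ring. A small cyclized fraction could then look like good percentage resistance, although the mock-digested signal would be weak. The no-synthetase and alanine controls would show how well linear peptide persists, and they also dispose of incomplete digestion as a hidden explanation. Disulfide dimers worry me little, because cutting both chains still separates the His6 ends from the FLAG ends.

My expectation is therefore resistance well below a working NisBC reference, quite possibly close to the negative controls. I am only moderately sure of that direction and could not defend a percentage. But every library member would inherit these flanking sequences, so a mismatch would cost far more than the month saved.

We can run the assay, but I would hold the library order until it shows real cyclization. If the result is negative, though, what would you order instead? Testing only this construct would leave us without an answer, so the same run should change the feature I most suspect. FLAG puts five aspartates and two lysines into eight residues directly beside the cysteine. To ProcM that is part of the substrate, while to us it is only a handle for the ELISA, and another epitope would serve equally well.

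I would therefore build a second ProcM construct with the much less charged HA tag in place of FLAG, keeping the leader, His6 and ring sequence unchanged. We would run the two side by side, giving the HA version its own no-synthetase and alanine controls. If HA gives clear resistance while FLAG stays near background, the tag was the obstacle, although that would not tell us whether it blocked dehydration or closure. Plan on little or no resistance from the present design, and order the library in the HA version once it shows protection that depends on ProcM.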